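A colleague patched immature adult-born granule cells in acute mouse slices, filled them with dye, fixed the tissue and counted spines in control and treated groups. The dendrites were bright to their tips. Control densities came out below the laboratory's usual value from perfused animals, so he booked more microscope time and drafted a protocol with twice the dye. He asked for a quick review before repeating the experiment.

More dye is unlikely to help. Dim labels can hide spines, but low counts in bright cells point toward the preparation. These young neurons can show about 45% lower density after slicing, patching and filling than after perfusion. Retraction of new spines is a possible, unproven cause. The spine gain familiar from CA1 slices involves unpatched neurons of another kind and should not set his expectations.

He should first compare his controls with 0.56 times a perfused baseline of the same cell age and layer. Values around 0.4 to 0.75 times baseline would be unsurprising. That guide rests on sparse evidence, so he should calculate his own filled-to-perfused factor with consistent slice timing, filling duration and fixation.

To locate the loss, he can image unpatched labeled cells in the same slices, matching marker and brightness across comparisons. A deficit against perfused tissue implicates slicing or fixation, while a further deficit in filled cells implicates patching or filling.

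His existing experiment may well be usable. Both groups appear to lose a similar fraction in such preparations, so he should report the treated-to-control ratio among filled cells and keep perfused densities separate.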